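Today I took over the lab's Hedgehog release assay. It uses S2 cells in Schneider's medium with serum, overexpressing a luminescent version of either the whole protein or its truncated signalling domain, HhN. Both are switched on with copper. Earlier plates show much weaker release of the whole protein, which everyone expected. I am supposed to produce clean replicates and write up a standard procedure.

Add cholesterol to the complete medium before and during induction: that goes at the top of my procedure. Hedgehog needs it to cut itself into the mature form, and fly cells have only the sterol we feed them. Weak release may partly mean that too little protein ever gets modified. More replicates would just repeat that bias.

Both constructs will get 4 µL per mL of a 250× water-dispersible stock at every feed, beginning after transfection. After five days I'll switch to fresh supplemented medium with 100 µM copper sulfate for 36 hours.

Before fixing that dose, I'll also try none, half and double, with a carrier control if available. Lysate blots will give me the cleaved share of total Hedgehog, and I'll settle on the least supplement that maximises it in healthy cells. A real shortage should show up as better cleavage and a higher medium-to-lysate ratio for the whole protein, without a boost for HhN. If cleavage is already complete, I expect little change. Every results sheet will record dose and cleaved share.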